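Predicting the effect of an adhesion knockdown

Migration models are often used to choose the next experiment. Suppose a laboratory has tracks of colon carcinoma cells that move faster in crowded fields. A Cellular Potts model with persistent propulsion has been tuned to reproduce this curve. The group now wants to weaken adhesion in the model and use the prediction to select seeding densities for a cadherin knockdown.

The prediction is useful only if the baseline model speeds up for a physically possible reason. Area and perimeter penalties allow a cell to split, and its pieces may then travel through a crowd that would stop a whole cell. Changing contact energies could simply change how easily this happens.

Before predicting anything, view dense runs with cells individually coloured. Count connected components per cell, respecting periodic boundaries, and plot the split fraction against density. Repeat the entire series with a connectivity constraint and otherwise identical settings. Check that isolated cells remain realistically motile, recalibrating if necessary. Because the affected parameter range is unknown, cover plausible propulsion strengths and both adhesion settings.

Enforcing connectivity can turn acceleration into slowing. If the speed gain disappears together with splitting, the original fit cannot guide the knockdown, and the model needs revision. If it survives, check that persistence time also follows the experimental trend, since speed rising alone is a warning sign. Only then choose the densities at which the intact control and knockdown models differ most.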